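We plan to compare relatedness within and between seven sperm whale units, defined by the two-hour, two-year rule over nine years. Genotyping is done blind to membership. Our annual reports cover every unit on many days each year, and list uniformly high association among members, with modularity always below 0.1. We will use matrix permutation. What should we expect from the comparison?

Genotypes can't have been nudged towards the expected families, since they are scored blind.

A classification built by accumulating links over years is the other thing I'd question, because it can make changing company look permanent. In sperm whales it can unite formerly distinct units and dilute their relatedness. But that requires years when the subsets lived largely apart. Your annual figures would reveal those years, and they show steady cohesion, far below the modularity of roughly 0.3 that suggests subdivision. With frequent sightings, that is meaningful evidence.

Relatedness will probably be higher within units, though the margin varies among populations. Keep the seven units as defined, run the permutation test, and read the result at face value.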